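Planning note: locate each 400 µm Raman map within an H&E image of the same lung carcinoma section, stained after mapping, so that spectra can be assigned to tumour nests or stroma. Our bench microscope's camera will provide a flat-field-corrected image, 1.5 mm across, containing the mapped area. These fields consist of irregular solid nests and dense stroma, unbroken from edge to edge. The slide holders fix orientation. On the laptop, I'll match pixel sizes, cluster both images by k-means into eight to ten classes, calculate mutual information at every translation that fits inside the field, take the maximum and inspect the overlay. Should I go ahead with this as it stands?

We need the two images to share structure, to differ essentially by a translation, and to match best at the true position. Nests and dense stroma differ strongly in nucleic acid and collagen content, so both Raman and H&E should distinguish them. The cluster labels needn't correspond, because mutual information only asks whether one set predicts the other. We also have the same section, fixed orientation and matched pixel sizes. Staining may shift boundaries slightly, but an adherent section should move little on the scale of a nest.

The most vulnerable step is trusting the maximum. Mutual information is limited by the entropy of the H&E window, so a wrong but varied window can beat a correct, nearly uniform one. We could get that from a tissue edge against bare glass that happened to line up with a Raman boundary, or from vignetting that k-means turned into bands. But our fields are unbroken nests and stroma, and the illumination is corrected. Nor can a small overlap at the border inflate the score, since every candidate lies wholly inside the field.

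Could chance give us a rival? Even assuming a coarse 10 µm step, we have 1,600 pixels for at most 100 joint classes. The bias for independent pixels is about 81/3,200, or 0.025 nats, against up to 0.7 for the nest and stroma distinction alone. Spatial correlation makes chance peaks higher than that, but we are searching only about fourteen map areas, and irregular nests are unlikely to repeat their outlines. A map lying wholly inside one nest would be harder to place, but the lack of matching boundaries would be evident in the overlay we already plan to inspect.

The risk of an unnoticed misplacement is low in these fields, so we can go ahead as planned.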